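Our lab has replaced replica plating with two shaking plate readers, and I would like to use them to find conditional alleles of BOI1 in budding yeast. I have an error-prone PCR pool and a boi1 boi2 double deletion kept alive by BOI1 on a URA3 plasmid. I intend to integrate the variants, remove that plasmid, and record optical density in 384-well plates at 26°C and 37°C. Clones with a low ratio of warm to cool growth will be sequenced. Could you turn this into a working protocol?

Add a 35°C run and let it decide which clones you keep. Full-length boi1 mutants can fail at 35°C and grow quite well at 37°C, so your ratio could rate the best alleles as normal. Heat may raise PI(4,5)P2 enough to support a weakened pleckstrin homology domain, although this is unproven. A more precise instrument cannot detect a defect at a temperature where the cell compensates for it.

1. Put the library on a centromeric plasmid with a marker other than URA3. Conditional BOI1 alleles have been recovered this way and not by integration, perhaps because plasmids give slightly higher expression.
2. Remove the covering plasmid on 5-FOA at 26°C. Array many thousands of clones, since hits are rare.
3. Measure the liquid temperature in central and edge wells. A two-degree error could hide the phenotype.
4. Dilute cultures grown at 26°C to the same low density, and follow them for two days at 26°C, 35°C and 37°C. Add 33°C if reader time allows. Put the parent on every plate.
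5. Compare each clone with the parent separately at each temperature. Keep any that grows at 26°C and fails in a warmer run, even if it recovers in a hotter one. Do not average the warm runs.
6. Retest by serial dilution on agar across the whole range. The recovery is known from plates in one strain background, so check that your liquid results agree.
7. Confirm rescue by wild-type BOI1, sequence each allele, and rebuild its mutations on the same kind of plasmid. Repeat the profile whenever the construct changes.
8. Assign each allele a restrictive temperature from its own profile. Use that temperature for any later suppressor selection, with an empty-vector control to reveal growth caused by upward drift.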